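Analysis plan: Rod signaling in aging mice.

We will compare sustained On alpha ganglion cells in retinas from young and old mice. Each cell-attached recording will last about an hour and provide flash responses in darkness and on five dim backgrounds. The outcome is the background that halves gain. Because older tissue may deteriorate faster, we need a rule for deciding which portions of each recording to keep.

Stability will be judged on a dim reference background repeated after each test level, and stretches with persistent gain shifts beyond trial-to-trial uncertainty will be excluded. Dark gain will come only from flashes preceding all backgrounds. In primate On parasol cells, dark gain is nonlinear, slightly submaximal and dependent on light history even with negligible bleaching, so later dark responses can conceal deterioration. That evidence may not transfer to mice. Pilot recordings at both ages will therefore check linearity and repeatability near 0.05 isomerizations per rod per second, and compare dark responses before and after exposure.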